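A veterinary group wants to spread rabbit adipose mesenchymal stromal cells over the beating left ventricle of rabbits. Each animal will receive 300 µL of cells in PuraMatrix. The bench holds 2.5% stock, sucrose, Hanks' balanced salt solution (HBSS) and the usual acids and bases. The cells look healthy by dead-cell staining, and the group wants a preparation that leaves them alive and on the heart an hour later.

**1. The stock is acidic. Should it be neutralized before the cells go in?**

No. NaOH clumps the peptide and increases cell death, probably because of the clumps. Sonicating them restores viability, but that material leaves a beating heart within an hour, even if it clings to a slide. Unneutralized peptide mixed with cells in HBSS sits at pH 4–5, which stromal cells generally tolerate for an hour, and it stays in place.

**2. How is one dose made?**

Aim for 0.8–1.0% peptide, since weaker gels hold poorly and 1.2% harms cells. For 0.9%, the stock volume is 300 × 0.9 ÷ 2.5 = 108 µL. Sonicate the stock to thin it, then bring that volume to 150 µL with concentrated sucrose, giving about 10% sucrose. Once the heart is exposed, mix gently with 150 µL of cells in HBSS and apply dropwise.

**3. What needs checking?**

These rabbit cells may respond differently, so compare dead-cell staining against saline at 10 and 60 minutes. Then confirm labeled cells remain after an hour with the chest closed.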